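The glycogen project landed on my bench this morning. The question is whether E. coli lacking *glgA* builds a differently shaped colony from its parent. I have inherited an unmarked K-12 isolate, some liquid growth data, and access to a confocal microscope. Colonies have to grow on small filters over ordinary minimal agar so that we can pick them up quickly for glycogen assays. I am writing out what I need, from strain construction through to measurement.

I need a parent that cannot swim before I touch *glgA*. Even 1.5% agar will not restrain cells resting on a filter, perhaps because they have a thin layer of liquid there. With flagella, they would give me misshapen colonies that differ from one another, and a modest glycogen effect could vanish in that scatter.

1. I will delete *fliC* and add a constitutive fluorescent marker to the chromosome. This strain is both my control and the starting point for ΔglgA. I will spare *flu*, *fimA* and the matrix genes, since removing flagellin should suffice and further losses might change the shape.
2. I will give each strain five hours in LB, followed by a dilution of about 1:5,000 into M9 containing 0.5% glucose.
3. Cultures will shake at 37°C for 16–22 hours, with back-dilution keeping OD600 below 0.6.
4. I will collect cells on sterile 5 mm discs of 0.45 µm PVDF, using the microscope to find a dilution that leaves lone, widely spaced founders.
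5. Each disc goes straight onto M9 glucose with 1.5% agar, cell side up, at 37°C. Every 35 mm dish gets 8 mL.
6. My first run will compare the original isolate with ΔfliC at 24 hours. I want round footprints and the same height trace along different radii before I average, followed by agreement among independent cultures. I cannot skip this, because the improvement has no established size and may depend on conditions.
7. Then I will compare the mutant's height, width and local slopes with the control's. Ages must match closely, as growth turns from exponential to linear around 24–32 hours. I will trace the outer surface, since the oxygen-starved core leaves the marker dark.

Should the project turn toward motility or flagella as matrix material, I will need a different parent.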